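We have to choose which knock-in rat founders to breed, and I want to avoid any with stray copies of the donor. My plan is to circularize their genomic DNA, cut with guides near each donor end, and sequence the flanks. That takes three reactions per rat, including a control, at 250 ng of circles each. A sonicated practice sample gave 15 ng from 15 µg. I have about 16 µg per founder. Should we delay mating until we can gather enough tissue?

Try enzymatic fragmentation in place of sonication before you reschedule. Your 0.1% recovery implies 750 µg per rat, which further biopsies cannot reasonably supply, but enzymes may lift recovery to several percent.

That benefit has little replication, so test it on 4 µg of spare, EDTA-free DNA digested to 300 bp. Make circles and divide their mass by the input. You need 750 ng from 16 µg, so about 5% lets you screen with existing samples. Confirm insertions by junction PCR before rejecting a founder, and remember that copies lacking the guide sites will be missed.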